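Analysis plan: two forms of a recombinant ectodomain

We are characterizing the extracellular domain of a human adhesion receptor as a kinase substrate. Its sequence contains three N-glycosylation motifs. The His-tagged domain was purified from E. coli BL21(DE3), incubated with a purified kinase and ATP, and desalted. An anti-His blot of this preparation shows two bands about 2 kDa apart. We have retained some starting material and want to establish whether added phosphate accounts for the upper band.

We will use an ordinary phosphatase digest. On a protein carrying N-glycans, a negative digest would need repeating after PNGase F treatment, because a doublet can withstand each enzyme separately and still merge with both. Our domain was made in BL21(DE3), which does not N-glycosylate proteins. Its three motifs are unoccupied, so PNGase F would have nothing to remove.

1. Exchange the preparation into lambda phosphatase buffer containing 1 mM MnCl2 and EDTA-free protease inhibitors. Leave out phosphatase inhibitors.
2. Make three equal aliquots. Add buffer to the first, lambda phosphatase to the second, and phosphatase premixed with inhibitors to the third.
3. Prepare the same reactions with a phosphoprotein known to shift, to check both enzyme activity and inhibition.
4. Incubate all tubes for 30 minutes at 30 °C, then stop them by heating in SDS sample buffer.
5. Load equal amounts in adjacent lanes, alongside the retained starting material. Use a gel that clearly separates the pair, and blot for the His tag.
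6. Record band positions and total signal per lane from an unsaturated exposure.

We will attribute the upper band to phosphorylation if active phosphatase moves it to the position of the starting material and inhibitors prevent that change. The remaining band must hold roughly the signal of the original two, since selective degradation could also leave a single band.

If the control fails to shift, we will repeat the assay with fresh enzyme. If the control shifts and our pair persists, we will report that the separation is insensitive to this phosphatase and use intact mass analysis to look for clipping or resistant phosphate. That outcome would not show that the kinase failed to modify the domain, because some phosphorylation leaves mobility unchanged.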